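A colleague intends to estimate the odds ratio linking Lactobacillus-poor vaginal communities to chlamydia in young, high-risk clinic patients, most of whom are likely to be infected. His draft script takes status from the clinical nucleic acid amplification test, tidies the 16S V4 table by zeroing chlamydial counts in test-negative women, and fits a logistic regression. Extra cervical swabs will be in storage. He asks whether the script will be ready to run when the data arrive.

An odds ratio from this script risks counting women who carry chlamydial DNA as chlamydia-free, and the tidying step would erase the sign of it. Among high-risk women tested with Aptima Combo 2, chlamydial reads can identify DNA that went undetected clinically. With infection this common, something like 10% of the reference group can belong on the other side, although that proportion comes from very few confirmations.

He should remove the zeroing step and use a taxonomy reference that distinguishes Chlamydia trachomatis, such as RDP trainset 18. The essential addition is at the bench. For each test-negative woman with reads, he should extract the stored swab and assay chlamydial 16S rDNA by qPCR in three replicate wells. Cross-talk on the sequencer cannot explain amplification from a different specimen.

Women whose swabs do not amplify remain controls, with the disagreement recorded, and clinical positives remain cases even without reads. He should recode the qPCR-confirmed women as cases and then fit the regression.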